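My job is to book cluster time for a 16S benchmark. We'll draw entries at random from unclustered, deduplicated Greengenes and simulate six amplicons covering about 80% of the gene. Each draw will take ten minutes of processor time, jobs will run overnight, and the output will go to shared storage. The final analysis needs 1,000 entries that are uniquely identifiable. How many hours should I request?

The hours depend on the draws, and the draws depend on how often most of a sequence is enough to distinguish it from everything else. That isn't the same as the fraction read. In a collection packed with close relatives, each entry has many chances of having a neighbour that differs only where nobody looks, and one is enough.

My blind spot is the remaining fifth of the gene, and Greengenes supplies the relatives. Guessing that two thirds will be unique would have me book 1,500 draws and finish with roughly 600 usable entries.

Even without sequencing errors, a panel like this makes only about 40% of these sequences unique, compared with 21% for V4. The extra regions shrink the groups of indistinguishable entries greatly, but usually not to one.

For a 99% chance of reaching the target, I need the smallest N with Np − 2.33√(Np(1−p)) ≥ 1,000, where p is the unique fraction. At 0.39 that is about 2,720 draws. The formula doesn't allow for our primers behaving differently, so until I've counted p, I'll use 0.35. That means about 3,030 draws, so I'll request 505 processor hours, check each draw's uniqueness against the whole database, and compare the yield with Np.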